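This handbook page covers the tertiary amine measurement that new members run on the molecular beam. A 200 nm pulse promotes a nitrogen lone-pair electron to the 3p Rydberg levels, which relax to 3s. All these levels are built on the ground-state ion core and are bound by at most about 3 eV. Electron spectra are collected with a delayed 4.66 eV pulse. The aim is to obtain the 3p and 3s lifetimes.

A cascade can look falsely short when an intermediate has a deep hole and ionizes to a cation state above the probe's reach. These levels all share the ground-state ion core, and the probe has over 1.5 eV to spare. The standard treatment therefore applies, with no additional technique.

1. Subtract the pump-only and probe-only backgrounds, because they carry no information about the delay.
2. Convert to binding energy by subtracting electron kinetic energy from 4.66 eV, so that the peaks can be assigned to Rydberg levels.
3. Integrate the 3p and 3s peaks separately, using windows wide enough that small shifts do not imitate population loss.
4. Fit a 3p-to-3s sequence convolved with the measured cross-correlation, since the pulse durations broaden the early signal.
5. Confirm that 3s grows as 3p fades, because matching times support direct transfer.
6. Report both lifetimes with uncertainties from repeat scans. If individual 3p sublevels cannot be distinguished, consider overlap or rapid interconversion, since each is readily ionized.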